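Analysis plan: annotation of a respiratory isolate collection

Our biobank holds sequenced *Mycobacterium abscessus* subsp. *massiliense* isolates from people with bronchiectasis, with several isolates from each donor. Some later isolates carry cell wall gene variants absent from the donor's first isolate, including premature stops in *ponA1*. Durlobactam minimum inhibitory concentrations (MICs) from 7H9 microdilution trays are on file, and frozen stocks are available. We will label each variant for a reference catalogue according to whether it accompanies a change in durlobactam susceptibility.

Labels will rest on agar dilution MICs. In laboratory strains of *M. abscessus*, loss of the penicillin-binding protein PonA1 can raise the agar MIC more than sixteenfold while moving the broth MIC twofold or not at all. Twofold is ordinary assay variation, so the filed values could make an important variant look neutral, however often we repeated them.

1. We will pair each variant isolate with its donor's first isolate and confirm relatedness from the genomes. Every pair will be tested, whatever its broth result.
2. We will prepare Middlebrook 7H10 agar in 48-well plates, with twofold durlobactam dilutions from 1 to at least 128 mg/L and drug-free wells.
3. Cultures will be adjusted to an OD600 of 0.05 and spotted at 15 µL per well. Both isolates will run alongside the type strain, which should read about 8 mg/L.
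4. Plates will be incubated for five days at 37 °C. We will validate the temperature and endpoint locally, fixing rules for haze and isolated colonies beforehand.
5. The MIC will be the lowest concentration preventing visible growth. We will divide the later MIC by the first, recording a lower bound if the later isolate grows at every concentration.
6. A ratio of at least four, repeated independently, will earn the label "associated with reduced susceptibility." This is a working threshold, not a clinical breakpoint.
7. We will inspect *ponA1* in every shifted pair, remembering that resistance also occurs with the gene intact.

Until agar results exist, entries with unchanged broth MICs will read "resistance not excluded."

The supporting evidence comes from one strain background and may not hold throughout this subspecies. We will check by listing both formats side by side, noting that they also differ in medium and incubation time. The catalogue will make no claims about β-lactam combinations or patient outcomes.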